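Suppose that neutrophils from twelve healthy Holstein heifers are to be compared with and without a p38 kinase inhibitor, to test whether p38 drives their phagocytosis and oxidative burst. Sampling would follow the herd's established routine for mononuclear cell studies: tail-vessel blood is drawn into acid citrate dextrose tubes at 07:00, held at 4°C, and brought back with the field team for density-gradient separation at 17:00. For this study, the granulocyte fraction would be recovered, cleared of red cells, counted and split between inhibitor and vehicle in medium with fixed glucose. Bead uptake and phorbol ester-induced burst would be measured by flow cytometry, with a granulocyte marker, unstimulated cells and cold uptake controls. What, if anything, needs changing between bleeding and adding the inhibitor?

Your anticoagulant seems a reasonable place to start. Citrate binds calcium, but washing and resuspension in a medium containing calcium and magnesium reverse that, and fixed glucose in the assay evens out the fuel supply. Bovine granulocytes sediment with the red cells, so recovering that fraction and clearing it is appropriate. Your marker, unstimulated cells and cold controls address cell identity, baseline signal and surface-bound beads.

The ten hours at 4°C are harder to dismiss. That routine was established for mononuclear cells, and neutrophils tolerate storage much less well. They age quickly after collection, while chilling and rewarming can change their adhesion receptors, granule release and responsiveness. Their density can also shift, so the gradient may recover a selected population. Cells could remain viable and countable while no longer responding as fresh neutrophils would.

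Would splitting each sample between inhibitor and vehicle cancel this? It would if storage merely scaled both responses equally. However, p38 is a stress-activated kinase involved in neutrophil priming and survival, so storage may alter the very pathway you are testing, before the inhibitor arrives. An inhibitor effect could then reflect dependence on p38 acquired during handling, while no effect could reflect cells that were already primed or impaired. Your controls all share that history, and twelve heifers would simply reproduce any bias. I can't say how large it would be, but it bears directly on your conclusion.

I would therefore change the holding step. Keep the blood at room temperature and begin separation within about two hours of bleeding, either by sending it back ahead of the team or by bleeding just before departure. Keep that interval similar across heifers, and add inhibitor or vehicle promptly after isolation.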